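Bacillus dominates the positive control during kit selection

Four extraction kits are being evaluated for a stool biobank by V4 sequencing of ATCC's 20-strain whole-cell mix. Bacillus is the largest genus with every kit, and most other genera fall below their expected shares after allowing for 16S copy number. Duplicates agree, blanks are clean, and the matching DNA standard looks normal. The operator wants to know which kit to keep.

The cell preparation may be responsible, since this product can give about fivefold excess Bacillus with kits that work well elsewhere. Picking the closest match could therefore reward the wrong kit.

Extract it alongside a different manufacturer's whole-cell mock, at least twice per kit. If all four repeat the distortion but recover the new mock within roughly threefold, rank on the new one and report both. If both fail everywhere, inspect the shared steps. Do not adjust lysis to fit the label. The evidence is sparse, so check another lot where possible.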